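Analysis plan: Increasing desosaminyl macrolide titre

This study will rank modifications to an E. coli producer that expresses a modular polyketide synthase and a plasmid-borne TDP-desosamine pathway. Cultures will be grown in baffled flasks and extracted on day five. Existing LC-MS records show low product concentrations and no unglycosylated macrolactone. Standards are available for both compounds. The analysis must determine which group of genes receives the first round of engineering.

Percentage conversion will not guide priorities, because it can stay complete while the sugar pathway suppresses total output. We will instead compute R, the producer's molar glycoside plus aglycone divided by molar aglycone from a matched strain without sugar genes. An R near one will direct work to the synthase. An R far below one will trigger deletion of the precursor competitors rmlC, wecDE and vioAB where present, retaining rmlA and rmlB. Because the possible tenfold gain is not established across hosts, absolute titres will be compared with the parent's in biological triplicate.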